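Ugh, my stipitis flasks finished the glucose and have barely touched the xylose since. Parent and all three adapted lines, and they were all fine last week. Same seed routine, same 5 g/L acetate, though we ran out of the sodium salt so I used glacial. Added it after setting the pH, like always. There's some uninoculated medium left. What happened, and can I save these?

Almost certainly the pH dropped. Unlike sodium acetate, glacial acid added after adjustment can pull the medium to around pH 3.5 to 4. Most of it is then undissociated and enters the cells, hitting xylose use much harder than glucose use. Check the pH of your leftover medium and one flask to confirm.

To rescue them, titrate some leftover medium to your usual pH, or 5.5 to 6, then add the scaled amount of sterile KOH gradually to each flask, swirling and rechecking. Expect roughly 7 mL of 1 M per 100 mL. If xylose hasn't moved within a day or two, add fresh cells or restart.

Repeat the comparison regardless, since the lines may recover unequally, and set the pH after adding the acid.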